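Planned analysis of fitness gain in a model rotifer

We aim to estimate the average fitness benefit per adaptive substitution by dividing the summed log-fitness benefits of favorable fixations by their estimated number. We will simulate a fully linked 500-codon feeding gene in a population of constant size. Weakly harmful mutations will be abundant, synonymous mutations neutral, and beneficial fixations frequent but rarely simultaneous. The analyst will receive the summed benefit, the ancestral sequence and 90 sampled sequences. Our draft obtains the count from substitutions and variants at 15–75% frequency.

Substitutions in a linked gene accumulate in groups, because each successful beneficial mutation fixes the other mutations on its haplotype. In simulations of this kind, many passengers are weakly harmful, and the 15–75% McDonald–Kreitman calculation counts them as adaptive. The inflated denominator would make the average benefit too small.

We will therefore amend the draft as follows.

1. We will count amino-acid substitutions (kA) and synonymous substitutions (kS).
2. We will count amino-acid variants (PA) and synonymous variants (PS) at every derived frequency from 15% up to, but excluding, fixation.
3. We will estimate the adaptive count as kA − kS × PA/(PS + 1) and divide the summed benefit by it.
4. We will bootstrap whole sequences through the entire calculation, and repeat it with 15–75% for comparison.

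Widening reduces the overcount under these conditions, although any remaining excess would still depress the average benefit. We will report both versions, with the wider window as primary. If our conclusion differs between them, we will log true beneficial fixations in additional runs and use the window that recovers their number best.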